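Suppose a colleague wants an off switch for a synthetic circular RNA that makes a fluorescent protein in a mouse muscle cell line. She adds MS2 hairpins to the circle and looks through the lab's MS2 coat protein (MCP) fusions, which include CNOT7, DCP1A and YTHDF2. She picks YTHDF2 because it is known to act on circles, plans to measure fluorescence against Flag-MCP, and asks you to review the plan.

Her choice skips two strong candidates. Although circles have no cap or tail, tethered CNOT7 or DCP1A cuts luciferase output from a synthetic circle by over 90% in cultured human cells. A protein's usual substrate is therefore a poor reason to exclude it. Whether that strength carries over to her cells and payload needs measuring. She should compare CNOT7, DCP1A, YTHDF2 and Flag fusions on her circle, with and without hairpins, divide each signal by its matching Flag value, and keep the strongest repressor that depends on the hairpins.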